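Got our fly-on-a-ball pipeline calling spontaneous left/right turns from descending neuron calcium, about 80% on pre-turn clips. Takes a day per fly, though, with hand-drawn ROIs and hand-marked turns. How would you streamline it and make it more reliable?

Automate the turn marking first, since that should save hours and make your labels more consistent. Get yaw velocity from FicTrac or your ball sensors, smooth it over about 100 ms, and detect turns with two thresholds. Start with roughly 60 degrees per second sustained for 100 ms, then trace back to where it crossed 15 to define onset. Require half a second without turning beforehand, tune against two or three hand-marked flies, and freeze the settings. Record camera and microscope frame pulses on one DAQ.

For ROIs, motion-correct with Suite2p or NoRMCorre, ideally on a structural channel such as tdTomato. With a sparse line, register each fly to a template or threshold its mean image, then approve the masks by eye. For densely packed axons, train Cellpose on your existing drawings. Dividing green by red helps remove movement artefacts, which can themselves be directional.

Keep the decoder to regularised logistic regression, with right minus left activity as the baseline if you have paired neurons. Hold out whole blocks of time and compare balanced accuracy against circularly shifted labels. End clips before onset with a margin for smoothing, and avoid filters that pull later fluorescence backwards. Also try predicting from preceding ball motion alone, because flies tend to keep turning the same way and some of your 80% may reflect that.

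If you eventually want to call turns live or say how early they are predictable, add a no-turn class and test on regularly spaced, past-only windows from continuous recordings, counting false alarms per minute. Pre-turn clips only test direction given that a turn is coming. They omit times when the same activity led to nothing, so a slow signal can seem to forecast further ahead than it does.

Wrap it all in one script that produces a page per fly showing masks, residual motion, traces and detected turns. Rerun your existing flies, swapping in automatic turns first and automatic ROIs second, so any drop in accuracy has an obvious source. Around 15 to 30 minutes of hands-on time per fly is a reasonable target.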